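How much does a response to an inhibitor reveal about its target? Bafilomycin is used to stop lysosomes digesting proteins, so that their cargo becomes visible. After long treatment, however, a protein bound for lysosomes can collect in the Golgi, probably because the same proton pump is needed there. Lysosomal delivery is then underestimated.

Cellular recycling, or autophagy, is measured by counting fluorescent spots that build up under a degradation blocker. Long exposures can change the count even in mutants incapable of autophagy, possibly by disturbing other processes. In each case, an unintended action reaches the very measurement meant to report the intended one.

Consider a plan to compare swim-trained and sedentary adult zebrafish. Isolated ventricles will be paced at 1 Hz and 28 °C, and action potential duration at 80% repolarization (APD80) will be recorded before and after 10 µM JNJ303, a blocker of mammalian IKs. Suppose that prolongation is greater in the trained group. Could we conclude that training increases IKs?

The comparison equates a drug-sensitive difference with a single process, although anything else the drug alters enters that difference too. APD80 stands where the spot count stood, and a second action that lengthens it would be scored as extra IKs. Training might then be credited with changing a current that it never touched.

For JNJ303 there is specific reason to doubt the attribution. Its IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM, yet a tenth of that concentration prolongs APD80 by about 16%. The effect is probably off-target, and the target is unknown.

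The result would therefore show only that training alters the response to JNJ303. To test IKs, repeat both groups with 100 µM chromanol 293B and time-matched controls. Check that late repolarization, APD80 − APD25, lengthens, and that prolongation increases once IKr has been blocked with 10 µM E4031 for 30 minutes. JNJ303 detectably passes neither test, though small effects could be missed.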